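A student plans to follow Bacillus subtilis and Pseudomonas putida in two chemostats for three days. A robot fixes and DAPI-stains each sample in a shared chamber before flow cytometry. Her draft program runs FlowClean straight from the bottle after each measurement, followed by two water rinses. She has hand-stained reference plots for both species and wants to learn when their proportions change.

**1. What should she change first, and why?**

She should dilute the cleaner to 1%, adding 10 mL to 990 mL ultrapure water, and send it through the entire sample path before both ultrapure water rinses. At full strength or 10%, it can alter DAPI fingerprints, probably because leftover protease and detergent attack the next sample. She could mistake this for changing proportions.

**2. Does she sacrifice cleanliness?**

No. Undiluted cleaner barely improves on water, whereas 1% often helps, depending on the species. She should still expect about 1–4% carryover, well above 0.1%. To measure it, she runs about ten culture and water-blank pairs per species through the whole workflow, divides each blank's cell concentration by the preceding culture's, and multiplies by 100.

**3. Would low blank counts prove the wash harmless?**

They would not, because counts do not reveal distortion. Support for this recipe is narrow, so she must check that her DAPI versus forward-scatter patterns match both hand-stained and water-wash controls within replicate variation.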